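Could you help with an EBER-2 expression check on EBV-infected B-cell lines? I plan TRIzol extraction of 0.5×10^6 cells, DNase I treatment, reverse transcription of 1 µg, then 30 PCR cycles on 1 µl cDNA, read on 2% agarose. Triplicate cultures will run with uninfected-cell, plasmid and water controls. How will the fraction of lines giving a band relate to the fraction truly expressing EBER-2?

If this gave you a wrong answer with clean controls, the likeliest route would be viral DNA. EBER-2 has no intron, so DNA and cDNA yield the same product. Your uninfected cells and water would reveal general plasmid contamination, but neither contains the EBV genomes present in your samples.

Consider how much would have to survive. Assuming a 20 µl reverse transcription, each PCR receives RNA from roughly 5,000 cells. At tens of genomes per cell, that represents around 100,000 DNA copies before cleanup. If TRIzol and DNase each leave roughly 1%, about ten remain, generally too few for a clear band at 30 cycles. The same cells should supply billions of EBER-2 transcripts. DNA could give a band after poor cleanup or substantial lytic replication, but it would only change your count in a line that retained EBV while lacking EBER-2, which is unusual among infected B-cell lines.

The opposite error could arise at reverse transcription, which the plasmid does not test. EBER-2 is not polyadenylated, so use random hexamers or a specific primer. With either, its abundance easily outweighs losses from RNA structure or extraction.

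You should find that the fraction giving a band closely matches the fraction truly expressing EBER-2, probably all or nearly all your infected lines. A no-RT tube per line is a cheap confirmation, though I would not expect it to change the count. A band will establish expression in the culture without telling you what proportion of its cells express it.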